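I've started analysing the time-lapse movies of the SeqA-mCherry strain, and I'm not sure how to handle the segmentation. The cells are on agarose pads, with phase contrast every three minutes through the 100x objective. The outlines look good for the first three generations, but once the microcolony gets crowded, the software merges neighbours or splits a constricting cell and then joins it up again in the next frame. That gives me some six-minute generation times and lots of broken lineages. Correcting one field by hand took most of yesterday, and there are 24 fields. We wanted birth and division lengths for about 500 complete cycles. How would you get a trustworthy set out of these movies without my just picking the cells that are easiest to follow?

I'd restrict the analysis to the early, uncrowded generations and choose cells by when they were born. One founder gives two daughters and four granddaughters with observed births, so 500 cycles needs about 85 founders, or three to four per field. You may already have enough.

- Fix the inclusion rule first. Take every daughter and granddaughter of founders that start well separated and away from the image edge. Follow each to division, even into crowded frames, because a fixed cutoff favours fast dividers. Omit the founders, whose births you missed.
- Define division consistently. Accept a split only if it persists for three frames, and date it to the first. That should remove most six-minute cycles.
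- Flag errors automatically for review. Start with length jumps above 20% between frames outside division, daughters whose summed length differs from the mother's by over 15%, lost tracks, and cycles under half the median duration. Correct only flagged cells in your cohort, and keep unusual ones that prove real.
- Validate against yesterday's corrected field, then check about 50 random unflagged cycles from other fields. Look for division times agreeing within a frame and no systematic length offset.
- Record every eligible cell's fate. If more than about 10% are lost, or lost cells differ in birth length or early growth rate, correct a random sample of them to see whether your result moves.

If that leaves too few cycles, resegment with Omnipose's bacterial phase-contrast model, or try DeLTA, which also tracks lineages. Correct stage drift first. Your hand-corrected masks can serve as training data, provided you test on another field. Stick to phase contrast for outlines, since SeqA foci don't mark cell boundaries.

Before pooling, compare lengths across generations, as the first may still be adapting to the pad, and bootstrap by microcolony because relatives are correlated. If you need more movies, image more sparsely seeded fields, or use a mother machine for long lineages.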